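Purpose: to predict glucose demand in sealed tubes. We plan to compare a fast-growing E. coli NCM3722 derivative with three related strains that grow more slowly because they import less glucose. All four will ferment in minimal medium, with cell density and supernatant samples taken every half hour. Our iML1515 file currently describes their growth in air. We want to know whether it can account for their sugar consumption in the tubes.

The ATP maintenance fitted to these strains changes in both size and shape when oxygen is removed. It rises to about 70 mmol/gDW/h in fast aerobic growth, yet is roughly level at 20 in fermentation. Merely switching oxygen off can therefore overstate glucose demand.

1. **Start with the fastest strain.** Obtain its anaerobic growth, glucose uptake and succinate secretion rates. Findings vary from lab to lab, and a gap shows most clearly in fast growth.
2. **Predict its minimum glucose uptake.** Block oxygen, fix growth and succinate, and leave maintenance unchanged. A match within error justifies keeping the values for that condition.
3. **After a mismatch, add the other three strains.** Their different growth rates define the maintenance line.
4. **Adjust slope and intercept separately until minimum uptakes match the data.** One common scaling factor would preserve the aerobic shape.
5. **If the measurements are delayed, start from a slope near zero and an intercept near 20.** Vary both, especially for the slowest strain, since these are only starting values. Replace them with your own fit when the data arrive.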